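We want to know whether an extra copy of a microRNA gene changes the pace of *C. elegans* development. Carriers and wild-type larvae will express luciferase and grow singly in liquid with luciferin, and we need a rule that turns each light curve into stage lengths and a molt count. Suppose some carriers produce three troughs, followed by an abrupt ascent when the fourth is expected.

The usual rule equates molts with troughs, so these carriers would falsely seem finished if they were actually attempting a fourth molt. Troughs arise from paused luciferin intake, which only indirectly reports molting. In liquid-grown *lin-28; lin-46* double nulls, an ascent replacing trough four accompanies failed pharyngeal cuticle shedding, while vulval bursting also adds light. It follows that the curve cannot diagnose our carriers, in which that link is unconfirmed. We will log a suspected defective molt, recover them from their wells, and inspect heads and vulvas beside normally dipping carriers before scoring early completion, bursting or death.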